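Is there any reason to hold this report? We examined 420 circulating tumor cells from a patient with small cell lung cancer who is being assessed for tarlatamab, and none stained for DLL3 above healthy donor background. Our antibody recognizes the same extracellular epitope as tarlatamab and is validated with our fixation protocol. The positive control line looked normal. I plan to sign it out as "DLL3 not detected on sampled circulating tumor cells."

You can sign it out as written. A negative needs extra work when the antibody recognizes DLL3's cytoplasmic tail, because splicing may change the tail while leaving the drug's site intact. Your antibody shares the drug's epitope, so you have already examined the site that matters. A second domain stain and tail sequencing are unnecessary.

Include the usual limits, namely that expression below your detection threshold and DLL3 at unsampled tumor sites remain possible. The result is unfavorable on average, and the oncologist should weigh it with the rest of the clinical picture.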